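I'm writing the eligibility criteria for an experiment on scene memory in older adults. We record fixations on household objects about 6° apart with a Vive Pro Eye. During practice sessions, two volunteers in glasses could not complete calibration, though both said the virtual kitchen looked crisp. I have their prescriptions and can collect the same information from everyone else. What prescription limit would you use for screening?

Screening by prescription is a common choice, but it assumes the optics caused the failures, and it could cost you many usable volunteers. On this headset, frames often bend the lower light-blocking flaps onto the lenses, hiding the tracker's illuminators. The kitchen can look crisp all the while.

Rebook both people and have the headset warm before they arrive. Most importantly, turn the rubber flaps down as you slide it over their glasses, and make sure they stay there. Confirm that nothing is fogging, then calibrate. If that fails, lift the headset off, look again for displaced flaps or condensation, and repeat. Their own contact lenses are the next option. I expect most wearers to get through, but this advice comes from practical experience without controlled testing, so track your remaining failures.

Afterward, check each eye against head-fixed targets at your object locations. Glasses leave gaze noisier and further off target, and occasional errors of several degrees could land on the neighboring object. Include glasses wearers in your pilot before committing to 6° spacing.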